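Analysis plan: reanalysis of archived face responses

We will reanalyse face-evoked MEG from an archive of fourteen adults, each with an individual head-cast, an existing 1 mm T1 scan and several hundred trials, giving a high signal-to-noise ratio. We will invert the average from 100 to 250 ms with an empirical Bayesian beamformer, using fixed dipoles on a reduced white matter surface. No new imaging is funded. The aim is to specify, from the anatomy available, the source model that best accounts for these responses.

Dipoles will be oriented along link vectors, which join corresponding points on the white and pial surfaces. For visual evoked responses recorded and inverted in this way, they fit better than decimated white-surface normals in almost all participants. We will not compute full-resolution or patch-averaged normals. Although decimation distorts the mesh, correcting the white-surface normals for that distortion brings no worthwhile gain.

Each participant will be processed as follows.

1. We will reconstruct white and pial surfaces with one-to-one vertex correspondence. The archived T1 scans are sufficient for this.
2. We will reduce the pial surface about tenfold, to roughly 30,000 vertices, with a routine that deletes vertices without moving the survivors. We will save the survivors' original indices.
3. We will retain those indices in the white surface and give it the reduced pial triangulation. The white surface will never be decimated on its own, as that would destroy the pairing on which every orientation depends. We will confirm that the two index lists and face lists are identical.
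4. We will position sources at the retained white vertices, the placement that fits evoked responses best overall.
5. For each white position w and paired pial position p, we will set the orientation to (p − w)/‖p − w‖.
6. We will recompute the lead fields, replacing any archived ones that embody the old orientations.
7. We will invert the 100 to 250 ms average and record its free energy.

The links may work by tracking cortical columns more closely, or by approximating the summed current of a wider patch, but the steps and the reason for taking them are the same either way. That reason is better model fit, and we will describe it as such, without inferring that face responses are located more accurately. All fourteen datasets will be inverted with white-vertex sources oriented along link vectors.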